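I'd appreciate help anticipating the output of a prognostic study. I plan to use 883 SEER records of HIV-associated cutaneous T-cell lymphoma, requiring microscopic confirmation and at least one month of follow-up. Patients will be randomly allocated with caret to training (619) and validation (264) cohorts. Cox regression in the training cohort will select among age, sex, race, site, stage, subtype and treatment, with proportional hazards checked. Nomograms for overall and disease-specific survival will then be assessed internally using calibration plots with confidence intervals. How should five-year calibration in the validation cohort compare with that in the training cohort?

Let's draw one pool of 883 patients and split it at random. Both cohorts share the same registry, treatment eras and coding practices, so we expect the same relationship between predictors and survival, apart from chance.

Could overfitting spoil that? Selecting and fitting variables in the training cohort flatters its calibration. But if we assume roughly 200 to 300 deaths and 10 to 15 coefficients, the optimism should be modest. A large deterioration would need far fewer events or many sparse categories. Disease-specific survival is more exposed because it counts fewer deaths.

Then we consider precision. The square root of 619/264 is about 1.5, so with the same number of risk groups, validation intervals will be roughly half as wide again. A point may stray from the diagonal through noise alone.

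We should therefore expect broadly similar five-year calibration, with both curves near the 45-degree line. Validation will be noisier and perhaps slightly worse, with predictions a little too extreme in the highest and lowest risk groups, especially for disease-specific survival. That agreement supports internal validity, but both cohorts share any SEER biases, so performance elsewhere would need an external cohort.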